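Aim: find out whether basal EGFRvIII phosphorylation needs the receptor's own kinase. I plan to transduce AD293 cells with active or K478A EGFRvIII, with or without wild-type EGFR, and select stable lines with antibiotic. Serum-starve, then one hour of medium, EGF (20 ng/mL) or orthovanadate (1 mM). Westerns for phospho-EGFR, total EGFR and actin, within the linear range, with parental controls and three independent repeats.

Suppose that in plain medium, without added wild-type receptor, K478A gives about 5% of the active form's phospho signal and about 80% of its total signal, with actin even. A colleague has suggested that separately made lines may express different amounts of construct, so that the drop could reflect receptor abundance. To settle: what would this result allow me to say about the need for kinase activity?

Let's put the two numbers side by side. Separately selected lines can certainly express different amounts, but we have measured that difference. Dividing 5% phospho signal by 80% total gives about 6% as much phosphorylation per receptor, a sixteenfold drop. For abundance alone to explain it proportionally, K478A would have to be expressed at about 5% of the active form. Activation could depend more steeply on density, but even a square-law dependence would leave 64% of the signal.

Next we ask whether a kinase-dead comparison, familiar from full-length EGFR, carries over to this truncated receptor. It relies on the mutation disabling catalysis while leaving the phosphorylation sites and antibody epitopes intact. EGFRvIII lacks 267 residues of the ectodomain but keeps the kinase and tail, and K478 corresponds to the ATP-binding lysine, K745, of the full-length precursor. Both constructs share the deletion, so the antibodies should see them alike. Gross misfolding or mislocalisation could also reduce phosphorylation, but near-normal abundance and the nature of this substitution make that a much less likely explanation. Phosphorylation of K478A with wild-type receptor plus EGF, or with orthovanadate, would further show that it remains a usable substrate.

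Finally, AD293 cells have some endogenous EGFR and other tyrosine kinases. These could supply the residual signal, but they are present in both lines and evidently cannot sustain much phosphorylation of the inactive mutant. Size and the parental lanes let us distinguish endogenous receptor from the construct.

We can therefore say that basal EGFRvIII phosphorylation, at the sites our antibody detects in serum-starved AD293 cells, depends almost entirely on its own kinase activity, with roughly 94% lost after correcting for expression. The modest abundance difference doesn't explain that. Autophosphorylation is the simplest reading, although we haven't distinguished cis from trans phosphorylation or excluded a contribution from another kinase that active EGFRvIII switches on.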